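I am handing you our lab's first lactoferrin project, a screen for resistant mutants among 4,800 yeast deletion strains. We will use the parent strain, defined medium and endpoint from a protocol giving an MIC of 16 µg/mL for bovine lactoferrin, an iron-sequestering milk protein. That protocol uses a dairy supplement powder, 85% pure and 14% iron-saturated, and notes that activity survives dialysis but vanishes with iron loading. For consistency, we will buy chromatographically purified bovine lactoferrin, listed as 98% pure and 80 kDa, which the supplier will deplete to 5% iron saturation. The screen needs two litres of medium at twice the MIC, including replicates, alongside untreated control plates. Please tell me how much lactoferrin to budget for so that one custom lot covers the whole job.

The nominal requirement is 32 µg/mL across two litres, or 64 mg, with nothing needed for untreated plates. That figure holds only if the activity of the supplement powder carries over to the purified protein.

At the published MIC, each litre receives 16 mg of powder, containing 13.6 mg of lactoferrin and 2.4 mg of other material. At 80 kDa, the lactoferrin is 0.17 µM. With two iron sites per molecule and 86% of them empty, it can bind about 0.29 µM iron. The purified product offers about 0.37 µM at the same weight, which initially suggests slightly greater potency.

The protein then meets the medium. Its recipe is not given, but standard yeast nitrogen base is known to supply roughly 1 µM iron, and yeast can grow on considerably less. In such a medium, the lactoferrin would fill up while leaving most of the iron available. Unless this medium is much poorer in iron, simple sequestration struggles to explain the MIC.

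Something else in the powder may therefore contribute. Survival through dialysis argues against a freely diffusing salt or preservative, but leaves other milk proteins and tightly associated fragments or chelators. Loss of activity on iron loading seems to implicate lactoferrin, yet added iron could also neutralise another inhibitor or rescue the cells from it. Neither observation assigns the activity to intact lactoferrin, and chromatography could remove the responsible component.

Much weaker activity in the purified lot is thus a substantial risk, though not an established fact. Merely matching 1 µM iron would take about 43 µg/mL, making the screen requirement about 170 mg, and actual inhibition could take far more. A modest allowance above 64 mg would not cover that uncertainty.

The custom quantity should be fixed only after measuring the MIC of a small sample, purified and depleted by the same process, beside the original powder under the screening conditions. The order is then 5 mg for each µg/mL of measured MIC, including 25% spare: 80 mg if 16 holds, but 1 g if it proves to be 200.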